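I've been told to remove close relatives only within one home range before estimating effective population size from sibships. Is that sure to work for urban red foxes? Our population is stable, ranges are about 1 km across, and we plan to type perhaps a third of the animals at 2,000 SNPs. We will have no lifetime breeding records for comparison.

No, it isn't sure, though it is the right default. In densely sampled, expanding wolves typed at few microsatellites, local pruning comes close to demographic effective size, and widening removal from 10 to 25 km lowers the estimate by roughly 40%. Your markers, coverage and population differ, so treat distance as a choice that could matter.

The cause is unsettled. Wide pruning might remove neighbouring breeders, or false sibships might make estimates shrink with sample size, in which case home range would be an unreliable guide for foxes.

Remove one member of each first-degree pair within 1 km, and separately within a wider distance, say 3 km. Randomly thin the 1 km dataset to the size of the 3 km one several times, and estimate effective size for every version. A similar drop under random thinning points to sample size and calls for more animals. A smaller drop means that which foxes you remove matters. Both outcomes favour the narrowly pruned dataset, so use the 1 km result as your main estimate.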